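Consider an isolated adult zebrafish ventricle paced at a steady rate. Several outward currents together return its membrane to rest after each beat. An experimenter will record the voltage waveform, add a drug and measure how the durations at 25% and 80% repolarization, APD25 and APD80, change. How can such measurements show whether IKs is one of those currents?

Most people would first apply the human IKs blocker JNJ303 and look for prolongation. But repolarization speed equals net outward current divided by capacitance, so reducing any outward current can prolong the beat. Three requirements follow.

First, the drug must block the zebrafish channel. JNJ303 at 10 µM barely does, although it prolongs the action potential. It probably hits an unidentified target, with block of native KCNE1-poor channels a less likely alternative. Either way, choose chromanol 293B, which blocks expressed zebrafish Kv7.1/KCNE1.

Second, IKs activates slowly, so its loss should show late, in APD80 minus APD25. Chromanol lengthens this interval, while JNJ303 acts earlier.

Third, losing IKs should matter more when IKr is gone. Apply 10 µM E4031 for 30 minutes, take a new baseline, and add 100 µM chromanol in its continued presence. At 10, 20 and 30 minutes, compare percentage APD80 prolongation with chromanol-only and E4031-only hearts. The effect roughly doubles, though this is not statistically established and cannot serve as proof.

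Assign IKs when all three requirements are met, and otherwise state only the prolongation.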